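Anyone imaging calcium in a living mouse kidney would assume that dye injected under the capsule labels all the tubules below. Proximal tubules do load, but collecting ducts stay nearly dark and seem unresponsive, probably because little dye gets to them. Delivering it locally through a fine pipette works better.

My other reading was on proteins clumped onto silica beads by solvent. A night with trypsin at room temperature identifies fewer of them than a short, hot digest with heat-stable enzyme, possibly because the clumps stay closed. The recovered peptides look well cut anyway. In both cases, success on the accessible material says nothing about the rest.

Now for my own job.

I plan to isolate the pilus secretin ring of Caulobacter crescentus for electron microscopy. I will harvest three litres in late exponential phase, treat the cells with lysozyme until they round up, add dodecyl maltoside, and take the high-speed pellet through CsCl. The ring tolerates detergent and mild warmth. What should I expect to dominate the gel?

I too am applying an agent from outside and judging it by an easy success. Sheltered material can remain untouched while the exposed part responds. Lysozyme is my dye, the wall under the outer membrane is my collecting duct, and rounding, like those well-cut peptides, doesn't prove completion.

The consequence differs, though, because my leftovers would add material. In Bacteroidetes, surviving wall probably ties OmpA-like proteins into particles that travel with the target. For Caulobacter this is only a suspicion, but those proteins could dominate and make my ring seem scarce.

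I'll split the harvest and run half as planned. The other half gets detergent first, then clarification and 40 minutes at 140,000 × g. I'll digest the resuspended pellet with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C, and pellet again before CsCl. If I'm right, that half should lose its OmpA-like bands to the supernatant and keep the secretin.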